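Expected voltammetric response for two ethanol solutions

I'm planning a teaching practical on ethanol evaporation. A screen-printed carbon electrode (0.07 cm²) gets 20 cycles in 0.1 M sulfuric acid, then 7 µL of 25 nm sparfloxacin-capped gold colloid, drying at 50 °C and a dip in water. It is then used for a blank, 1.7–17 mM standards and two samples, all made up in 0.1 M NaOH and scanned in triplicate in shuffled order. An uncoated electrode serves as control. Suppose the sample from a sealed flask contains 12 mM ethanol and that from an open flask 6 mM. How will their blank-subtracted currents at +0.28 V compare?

Gold oxidises ethanol in alkali with the help of adsorbed hydroxide, and +0.28 V is a reasonable potential for that against a typical silver-based reference. At these low concentrations I expect an approximately first-order response, and 0.1 M hydroxide is in ample excess.

I wonder first about the amount of active gold. Drop-casting, rinsing and residual sparfloxacin could plausibly change it by tens of percent between electrodes. Here, though, one coated electrode measures the blank, the standards and both samples, so its active area multiplies all the signals equally and cancels from the ratio. It would matter only if students compared raw currents from different electrodes.

Could that one electrode drift through gold loss or fouling? Its sensitivity would have to halve between samples to erase the difference. The dip should already have removed the loosest particles, and shuffled triplicates would expose and spread any gradual change, so I expect modest scatter. Surface saturation could also compress the ratio, but both samples lie within the standards, which would show any curvature.

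I therefore expect the sealed-flask sample to give about twice the blank-subtracted anodic current of the open-flask sample at +0.28 V, with the uncoated electrode showing little ethanol response. Slight curvature or a nonzero intercept may move the ratio a little from 2:1, but reading both against that electrode's calibration should return about 12 and 6 mM.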